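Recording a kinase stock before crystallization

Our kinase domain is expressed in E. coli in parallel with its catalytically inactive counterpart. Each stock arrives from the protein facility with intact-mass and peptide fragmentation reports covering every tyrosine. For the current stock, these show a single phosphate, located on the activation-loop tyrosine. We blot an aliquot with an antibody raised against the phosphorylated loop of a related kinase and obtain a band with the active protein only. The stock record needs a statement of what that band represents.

1. Check what else in the sample could produce the band. When a kinase phosphorylates several of its own tyrosines, an antibody may bind sites besides the advertised one. The inactive control cannot reveal this because it lacks them all, and a tyrosine-to-phenylalanine mutant is then needed. This stock has been mapped and has only the loop phosphate, so proceed with the ordinary two samples.

2. Confirm comparable loading with a tag antibody or protein stain. An empty phospho-antibody lane is informative only if the inactive protein is present.

3. Subtract the inactive lane's phospho-signal from the active lane's, and divide by the total kinase signal. This corrects for background and loading. Leave out the ratio if total kinase is barely detectable, as it would be mostly noise.

4. Record the band as activation-loop tyrosine autophosphorylation. List the antibody and attach the facility reports, since they establish the position.

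5. Release the stock for crystallization. An extra mutant would add nothing to the site assignment for this material.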